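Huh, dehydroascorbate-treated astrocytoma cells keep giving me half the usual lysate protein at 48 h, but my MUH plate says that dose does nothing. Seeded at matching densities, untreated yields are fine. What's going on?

My best bet is that the protein loss is real. In glioma cells, MUH can stay almost flat while dehydroascorbate reduces protein and cell number. MUH reports esterase activity, so higher activity per remaining cell could hide the drop, though that explanation is untested. The signal also flattens with dense wells or long incubations. Run a twofold cell dilution series with cell-free blanks, read it kinetically, and choose a density and time within the linear range.

Next, treated cells may be alive but loosely attached, so they count in an unwashed MUH plate and vanish during the rinses before lysis. Spin down the medium and washes, count what's there with trypan blue, and include the washed pellet in your lysate.

The exposures may also differ. Matching cells per square centimetre doesn't match medium volume per cell, which matters for something taken up as quickly as dehydroascorbate. It also decays rapidly in medium, so prepare it fresh and match volume per area.

To distinguish these, treat both formats from one mix and photograph before and after washing. Read MUH at 48 hours, then immediately wash, fix (10% trichloroacetic acid, 30 minutes, 4 °C) and stain the same wells for protein with sulforhodamine B (SRB). Count Hoechst-stained nuclei, using sister wells because Hoechst overlaps with MUH fluorescence. If SRB and counts fall while MUH stays flat, trust them and report all three. Loss after washing means detachment, and loss only in dishes suggests exposure. If counts match throughout, check for smaller cells or incomplete lysis. Until then, don't call that dose inactive. Fewer cells can also mean slower growth, so use a dead-cell stain before claiming killing.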